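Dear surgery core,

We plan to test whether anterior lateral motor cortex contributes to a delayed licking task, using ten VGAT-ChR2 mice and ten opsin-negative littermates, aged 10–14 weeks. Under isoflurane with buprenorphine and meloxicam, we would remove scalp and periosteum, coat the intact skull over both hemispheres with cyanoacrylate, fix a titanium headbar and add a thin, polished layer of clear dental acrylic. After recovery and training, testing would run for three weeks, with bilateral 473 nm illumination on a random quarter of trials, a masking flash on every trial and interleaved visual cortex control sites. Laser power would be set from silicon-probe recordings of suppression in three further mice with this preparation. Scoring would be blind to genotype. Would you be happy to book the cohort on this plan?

Whether enough blue light reaches the cortex through intact bone is the first consideration. Mouse skull scatters light, but it is thin, and cyanoacrylate under polished clear acrylic keeps it reasonably transparent. VGAT-ChR2 mice express the opsin in inhibitory neurons, including superficial ones that can strongly suppress the local circuit. Because power will be set from recordings through the same preparation, transmission losses are already included in the calibration. Clouding during training and testing is conceivable, but removing the periosteum and sealing the bone limit tissue regrowth, and such caps generally remain usable for months.

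Light could also alter licking without silencing anything, either by warming tissue or by acting as a visual cue. The opsin-negative littermates receive the same illumination and would reveal either effect, while the masking flash makes laser trials harder to detect. Visual cortex stimulation tests whether suppressing another region disrupts performance just as much. Inhibition will spread beyond the beam, by roughly a millimetre depending on power, but that is acceptable for a regional question, and the control sites lie several millimetres away.

Compensation is another possible concern. Bilateral illumination prevents an unaffected hemisphere from sustaining preparatory activity, and stimulating a random quarter of trials gives little opportunity to learn an alternative strategy. Rebound firing at light offset could complicate fine claims about timing, but it would be visible in the probe recordings, and the stated question is only whether the region contributes to the task.

Surgically, the animals are old enough for skull growth to pose little threat to the headbar, and bone cleared of periosteum provides a sound bonding surface. Leaving the skull intact avoids the cortical injury of a craniotomy. Buprenorphine and meloxicam provide appropriate analgesia and will have cleared long before testing.

None of these risks appears likely to undermine the experiment, given the calibration and controls already included. With fairly high confidence, the cohort can be booked and the work can go ahead as planned.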